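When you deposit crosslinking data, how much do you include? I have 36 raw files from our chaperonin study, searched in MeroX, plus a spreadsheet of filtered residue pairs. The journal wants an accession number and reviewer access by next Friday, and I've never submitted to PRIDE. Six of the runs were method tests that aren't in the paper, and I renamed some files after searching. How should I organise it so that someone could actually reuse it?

Include everything needed to repeat the search behind the paper: the 30 reported runs, their results and the search inputs. Leave out the six method tests, unless they contributed to your residue pairs or a pooled FDR calculation, in which case include and label them.

1. Sort out the names first. Working on copies, restore the names used in the search so that results still point to their spectra. If you're unsure of a match, compare scan numbers, retention times and precursor masses with the peak lists.

2. Gather the raw files, searched peak lists (MGF or mzML), MeroX results (.zhrm), settings (.mxf) and exact FASTA, including any tagged constructs. Add CSV exports for people without MeroX.

3. Make a sample table with one row per raw file, giving both names, condition, replicate, crosslinker, fraction, result file and the figure it supports.

4. Export your residue pairs as CSV with accessions, positions, peptides, scores, source files and scan numbers. State whether numbering follows the construct or UniProt, since tag offsets easily spoil structural mapping. For a chaperonin, also flag links that could be either within one subunit or between identical copies.

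5. Write a short README covering the MeroX version, crosslinker specificity, enzyme, modifications, tolerances, FDR threshold and level, and any manual filtering.

6. Register with PRIDE and upload through its Submission Tool, identifying the study as crosslinking. Native MeroX output normally means a partial submission, which still provides a PXD accession and reviewer access. A complete submission makes the identifications easier to reuse but needs valid mzIdentML, so check PRIDE's current crosslinking guidance and whether the journal requires one.

Upload this week, because processing can take around five working days and the initial submission reference is not your accession. If it stalls, email the helpdesk with that reference and your deadline. Keep the dataset private during review, and test the reviewer access before sending it to the editor.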